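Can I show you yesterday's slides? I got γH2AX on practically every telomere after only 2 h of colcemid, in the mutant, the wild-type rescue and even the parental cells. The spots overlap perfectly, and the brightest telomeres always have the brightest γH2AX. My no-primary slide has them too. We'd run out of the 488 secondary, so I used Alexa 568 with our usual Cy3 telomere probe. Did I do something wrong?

It's almost certainly the secondary swap, which is an easy mistake to make and to fix. Cy3 and Alexa 568 overlap so much that ordinary filter sets can't separate them, so you're seeing the telomere probe in your γH2AX channel. That explains the perfect overlap, the matching brightness and the spots without primary antibody. Nothing here suggests a problem with your cells or the colcemid, and you ran just the right control.

To confirm it, image a slide with only the Cy3 probe, using yesterday's settings. The same spots should appear in both channels. You can also check your no-primary slide straight away: if its spots are about as bright as those on the fully stained slides at the same exposure, the signal isn't coming from γH2AX.

For the repeat, borrow or order the Alexa 488 secondary, or use Alexa 647 at about 1:500 to 1:1,000 if your microscope has a Cy5 channel. You won't see 647 well by eye, so find the spreads with DAPI and use the camera. If 568 is your only secondary, pair it with a FITC or Alexa 488 telomere probe. Include probe-only, antibody-only and no-primary slides, and check that each dye stays out of the other channel at your scoring exposures. Parental and wild-type cells should drop back to a few positive telomeres per metaphase, with γH2AX no longer tracking FISH brightness.

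I wouldn't score yesterday's slides, even for the mutant. A spectral confocal could unmix the dyes with single-colour controls, but that's only worth the effort for irreplaceable samples. If you have spare unstained cytospins from that harvest, use those and save yourself growing the cells again.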